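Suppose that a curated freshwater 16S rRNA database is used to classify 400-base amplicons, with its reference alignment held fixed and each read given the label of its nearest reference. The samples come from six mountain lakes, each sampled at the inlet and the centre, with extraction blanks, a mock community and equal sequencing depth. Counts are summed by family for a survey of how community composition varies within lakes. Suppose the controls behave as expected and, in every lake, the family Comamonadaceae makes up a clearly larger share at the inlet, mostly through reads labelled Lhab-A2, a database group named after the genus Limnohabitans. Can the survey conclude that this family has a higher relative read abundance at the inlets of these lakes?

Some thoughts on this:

The label Lhab-A2 records which reference a read lies closest to, and that need not make its source a true Limnohabitans. Does this matter when genus boundaries keep being revised while the database stays fixed? A 400-base fragment can struggle to separate Limnohabitans from relatives such as Rhodoferax, but those relatives also belong to Comamonadaceae as conventionally defined. Moving reads between them leaves the family sum unchanged. Some taxonomies fold the family into a broader Burkholderiaceae, but that changes the name rather than the contrast between samples.

Could the stream be carrying in organisms that a freshwater database lacks? Soil and sediment bacteria do wash into inlets, and a nearest-reference rule must give each of them some label. To create this result, though, large numbers from outside the family would have to match Lhab-A2 better than every other reference, in all six lakes. Distant organisms should generally land nearer their own relatives, and 400 bases usually resolves families well. With the mock community also behaving, I find that explanation unlikely.

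What changes as water travels towards the centre? Cells grow, die and get grazed, so the family's share could fall merely because other bacteria multiply. Differences in ribosomal gene copy number also separate read shares from cell shares. Both would undermine a claim about absolute cell numbers, but the claim here concerns relative read abundance, which is exactly what was measured.

Might the pattern be a passing fluctuation or a processing artefact? If either position were equally likely to come out higher, six independent lakes would all agree in one direction or the other only once in 32 times. The differences are also clear, depth is equal, and the blanks give no reason to suspect contamination of the inlet samples.

The survey can therefore conclude that Comamonadaceae has a higher relative read abundance at the inlets of these lakes as sampled. I am confident in that reading, because uncertainty about the genus does not disturb the family total.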